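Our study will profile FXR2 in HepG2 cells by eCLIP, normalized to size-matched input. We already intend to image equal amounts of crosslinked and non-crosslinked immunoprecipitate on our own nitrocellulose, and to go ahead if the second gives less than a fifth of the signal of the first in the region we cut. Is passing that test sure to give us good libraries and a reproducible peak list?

No. One fifth is a working guide that has not been validated as a predictor of library quality. The comparison is still needed, because some nitrocellulose shows labelled RNA from uncrosslinked HepG2 material, usually near a tenth of the crosslinked amount. Buying a low-contaminant product does not rule this out.

Fold-enrichments over input generally agree well between membranes with more and less background, and significant peaks usually do too. FXR2 is one of the occasional exceptions for peaks: they replicate less well across membranes, although the enrichments still correlate. That the background causes this is unproven, so we cannot count on a fainter lane to cure it.

We will therefore judge the libraries by their replicate agreement, and report fold-enrichments alongside peak calls. A ratio above about a fifth will prompt additional libraries on a lower-background product, with agreement between products judged against that between replicates on one. With a faint control and a clear crosslinked signal, we will retain our membrane and base the main conclusions on input-normalized enrichment.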